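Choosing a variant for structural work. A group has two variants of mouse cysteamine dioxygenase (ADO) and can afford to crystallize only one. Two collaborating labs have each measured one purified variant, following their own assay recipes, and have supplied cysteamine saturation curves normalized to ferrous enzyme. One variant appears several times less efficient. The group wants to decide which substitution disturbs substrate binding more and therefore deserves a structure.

Saturation curves come from an enzyme and its solvent together, and for ADO the solvent can imitate a mutation. Relative to plain buffer, 55% glycerol raises wild-type kcat/KM around sevenfold, increasing kcat and lowering KM. It seems to promote productive coordination of both the thiolate and the amine to iron. Low percentages matter little, whereas sucrose, PEG-200 and bovine serum albumin depress activity. Simply ranking the supplied constants could therefore select the wrong protein.

Remeasure both variants beside wild type in 20 mM HEPES and 50 mM NaCl at pH 8 and 25 °C, with 0, 40 and 55% glycerol by volume. Include stock carryover in those totals, exclude other additives, maintain aeration and subtract enzyme-free rates. Fit v = kcat[E][S]/(KM + [S]) and confirm hypotaurine formation with standards for each solvent.

Compare proteins only at equal glycerol, and choose the variant with the larger remaining defect. The activation rests on limited evidence and variants may respond differently, so the wild-type series is an essential check. Match glycerol in any subsequent spectroscopy too.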